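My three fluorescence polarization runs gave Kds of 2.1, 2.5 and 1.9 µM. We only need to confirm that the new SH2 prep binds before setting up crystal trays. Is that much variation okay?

Yes, that's fine. Your runs average 2.2 µM with a standard deviation of 0.3 µM, or about 14%, which is normal for fluorescence polarization. The prep binds, so go ahead and set up trays.

If you don't already have established conditions, this is how I'd start:

1. Concentrate the protein to about 10 mg/mL in a light buffer, such as 20 mM HEPES at pH 7.5, 100 to 150 mM NaCl and 0.5 mM TCEP. Avoid phosphate, which competes for the phosphotyrosine pocket and tends to give salt crystals.

2. For a complex, add unlabeled peptide at a 1.2 to 1.5-fold molar excess and leave it on ice for 30 to 60 minutes. An isolated SH2 domain will be at roughly 0.8 mM, far above your Kd, so that is enough to saturate it. Neutralize the peptide stock first, because residual TFA can precipitate the protein.

3. Spin the sample for ten minutes at top speed in a cold microfuge, then set up two sparse-matrix screens at 18 to 20 °C, using equal volumes of protein and reservoir.

4. Check the drops the next day, after three days and then weekly. If nearly all stay clear, double the protein concentration, and if most precipitate heavily, halve it.

Flash-freeze the leftover protein in small aliquots so that you can optimize any hits with the same batch.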